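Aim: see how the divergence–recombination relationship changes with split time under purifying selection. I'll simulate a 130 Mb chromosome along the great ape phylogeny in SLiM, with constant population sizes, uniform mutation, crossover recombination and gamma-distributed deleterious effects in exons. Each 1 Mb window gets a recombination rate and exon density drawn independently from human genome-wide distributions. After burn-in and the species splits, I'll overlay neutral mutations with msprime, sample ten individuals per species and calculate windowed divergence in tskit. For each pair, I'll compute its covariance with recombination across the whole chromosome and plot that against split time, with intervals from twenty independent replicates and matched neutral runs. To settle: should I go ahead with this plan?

We can split divergence into two parts: differences inherited from the ancestral population and substitutions accumulated since the split. Background selection makes the first part rise with recombination. With equal ancestral sizes, its covariance should stay roughly level across split times, so any trend deserves a close look.

Mutation is uniform, so recombination cannot create a trend by being mutagenic, and crossovers alone introduce no biased gene conversion. Accumulating mutational noise would dilute a correlation, but it leaves the expected covariance alone. Weakly deleterious mutations may fix more often where recombination is low, but that belongs to the effect we want.

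Exon density is harder to dismiss. Selected sites accumulate substitutions at a different rate, so exon content leaves a mark that grows with time. Independent draws make it uncorrelated with recombination on average, but we have only 130 windows. Any one map will have a chance correlation of roughly 0.09 in either direction, adding a covariance term proportional to split time.

Could that matter? As a rough estimate, 3% divergence and a one percentage point spread in constrained sequence give a spread of 0.0003 between windows, of which about 0.00003 aligns with recombination. A 5% effect on ancestral diversity of 0.001 is only 0.00005, so the two are comparable. If all twenty replicates share one map, as the plan seems to imply, they will repeat the same accidental slope and the intervals will not reflect it. The neutral runs will look clean because exons do nothing there.

I would go ahead with one change: redraw the recombination and exon maps for every replicate, sharing each draw with its matched neutral run. Chance alignments will then tend to cancel and will enter the intervals. I am fairly confident that a single map risks a misleading trend, though less sure of its size.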